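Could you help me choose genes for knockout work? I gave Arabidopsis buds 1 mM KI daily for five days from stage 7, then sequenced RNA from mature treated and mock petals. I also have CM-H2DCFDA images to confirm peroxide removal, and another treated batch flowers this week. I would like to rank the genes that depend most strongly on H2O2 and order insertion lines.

Before ordering, stain this week's petals for both species. Repeated KI can increase superoxide as it removes H2O2, so your genes could be responding to either. Give siblings 30 minutes in 40 µM dihydroethidium or 10 µM CM-H2DCFDA, rinsing the latter three times. Lock the dihydroethidium gain using KI petals to avoid saturation. Calculate background-corrected KI/mock ratios, expecting dihydroethidium above one and CM-H2DCFDA below. Other labs' experience is mixed, so let your ratios decide. If both move, label the genes "KI-responsive" and seek independent evidence before calling any H2O2-dependent.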